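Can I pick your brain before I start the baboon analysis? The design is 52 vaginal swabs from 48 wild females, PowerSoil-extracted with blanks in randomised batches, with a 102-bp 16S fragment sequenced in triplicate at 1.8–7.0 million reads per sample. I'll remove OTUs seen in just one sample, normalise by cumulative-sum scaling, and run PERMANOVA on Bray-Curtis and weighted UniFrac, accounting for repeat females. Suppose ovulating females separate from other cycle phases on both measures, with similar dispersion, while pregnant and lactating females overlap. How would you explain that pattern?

Let's picture life as a bacterium on the vaginal wall. As oestrogen rises during the swelling phase, the epithelium thickens and sheds more glycogen-bearing cells, and the mucus changes. Our food supply shifts, fermenters gain an advantage, and their acids can disadvantage their neighbours. This builds over days, while bacteria can divide in hours, so we have time for real community turnover before ovulation.

Could that state disappear during capture and swabbing? We might change our gene expression within minutes, but the assay counts DNA. Altering the profile substantially would take differential growth or destruction, which is unlikely during brief handling followed by prompt preservation. It would also have to track reproductive phase to create this pattern, and randomised extraction batches remove the obvious laboratory route.

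We also encounter more mating around ovulation, which brings semen, temporary buffering and bacteria from males. Those arrivals would need to make up an appreciable share of the community, or change the residents' growth, to move two abundance-weighted distances. A trace of transferred DNA would not do it. Repeated mating could contribute, but it is part of the biology of that phase, and these data cannot separate it from hormonal effects.

I would read the pattern as a real change in community composition around ovulation, most likely driven by the oestrogen-primed vaginal environment. Similar dispersion supports a shift in the typical community, and weighted UniFrac suggests that it involves more than swaps between close relatives. Pregnant and lactating females plausibly overlap because both lack that periovulatory environment: oestrogen is low during lactational amenorrhoea, and progesterone opposes its effects in pregnancy. Their overlap need not mean identical communities. We can next look for increased lactic acid producers, without assuming human-like Lactobacillus dominance, and compare them with pH and mating records if available.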